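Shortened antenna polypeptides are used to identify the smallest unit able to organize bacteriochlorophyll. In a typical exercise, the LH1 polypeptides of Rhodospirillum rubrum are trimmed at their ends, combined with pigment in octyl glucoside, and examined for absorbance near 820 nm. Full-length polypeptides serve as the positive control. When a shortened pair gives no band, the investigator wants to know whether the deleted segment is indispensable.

An absent band may reflect the buffer. Weak assembly of engineered LH1 can fall below detection at an ionic strength of about 0.06 M, and conventional 50 mM phosphate at pH 7.5 supplies twice that. A robust full-length control can assemble regardless, so its success does not validate the conditions.

Before calling a segment indispensable, repeat the assay near 0.02 M. Compute I = ½Σcz² from the molar concentration c and charge z of all ions. A suitable buffer contains 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, prepared without salt or back-titration.

Combine compatible partners with pigment, lower the detergent from 0.9% through 0.75% to about 0.64%, and record B820 relative to free pigment. Cool to 4 °C to look for LH1. Recovery shows that the segment is dispensable for forming that species, whereas continued failure establishes only nondetection in that buffer.

This precaution derives from limited experience with calcium-responsive chimeras, and truncated polypeptides may behave differently. Determine their tolerance by adding NaCl in increments.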